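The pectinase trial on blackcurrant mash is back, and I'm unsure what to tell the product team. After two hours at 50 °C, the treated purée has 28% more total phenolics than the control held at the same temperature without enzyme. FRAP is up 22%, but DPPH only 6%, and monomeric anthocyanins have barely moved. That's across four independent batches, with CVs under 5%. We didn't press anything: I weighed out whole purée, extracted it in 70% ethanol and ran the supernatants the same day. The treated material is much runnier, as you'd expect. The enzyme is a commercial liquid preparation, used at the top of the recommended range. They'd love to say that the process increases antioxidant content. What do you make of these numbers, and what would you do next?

My best bet is that pectinase has made existing phenolics easier to extract, but the enzyme preparation could also be contributing signal. The increase is well beyond your batch variation. Flat anthocyanins fit either explanation, since they already extract readily, and FRAP and DPPH often respond differently.

I'd make four checks, in this order:

- Run an enzyme blank at the same dose in buffer at mash pH, through the heating, extraction and assays. Protein and formulation ingredients can react, particularly with Folin. Include mash with heat-inactivated enzyme, and subtract any contribution from the preparation.
- Run Folin and FRAP on both extracts unspun, filtering (0.22 µm nylon) just before reading, with standards and blanks treated alike. Spinning first can discard phenolics on fine solids, possibly more in your control. If the gap shrinks, that part was probably release from the solids.
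- Re-extract both sets of pellets two or three times and sum the results. If the control catches up, the thinner purée simply extracted faster. A remaining gap suggests release of wall-bound phenolics, which a butanol-HCl tannin assay on the residues would help confirm.
- Compare dry matter, since evaporation or settling of skins in the runnier purée could bias your portions. Mix thoroughly just before weighing.

For now, tell the product team: "Treated purée gave 28% higher extractable phenolic readings, and we're checking why." These data don't support "increases antioxidant content", and any antioxidant claim needs regulatory review. If they're interested in juice, try a pressing trial, where better release could mean more phenolics in the bottle.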